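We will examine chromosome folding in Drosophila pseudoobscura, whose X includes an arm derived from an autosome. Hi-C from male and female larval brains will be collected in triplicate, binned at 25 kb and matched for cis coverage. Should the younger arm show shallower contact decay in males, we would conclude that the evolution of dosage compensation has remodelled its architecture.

This inference treats having one copy as purely a matter of counting. Where two copies normally lie joined, each also limits the conformations of the other, and a copy left alone may behave differently without having evolved anything.

As in other Drosophila, somatic homologs pair, so the younger arm has a partner only in females. A model of D. melanogaster chromatin predicts slower decay upon unpairing, with states unchanged, probably because the single chain is more supple. Whether this carries over to your species needs checking. If it does, you could report an evolutionary innovation for something that any unpartnered arm would do.

The proposed result would establish a sex difference in folding. To go further, add a pairing control, which equal coverage does not supply. Simulate this arm with homologs tethered, using pairing estimates from your species if possible, and then separated and allowed to refold under otherwise identical settings. Compare slopes by chromatin state in both model and data. Lost pairing should shift inactive and active regions similarly, so reserve the compensation argument for changes beyond that shared shift.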